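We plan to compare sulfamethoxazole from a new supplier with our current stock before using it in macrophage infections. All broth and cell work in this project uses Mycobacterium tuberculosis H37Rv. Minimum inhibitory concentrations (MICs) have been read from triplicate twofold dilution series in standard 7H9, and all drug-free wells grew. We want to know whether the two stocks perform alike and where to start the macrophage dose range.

Plain broth can understate sulfonamide activity when MetH is defective, as in CDC1551. Vitamin B12, apparently available in host cells, then represses the backup enzyme MetE and traps folate. Such strains need testing without B12, with it, and with B12 plus methionine. Our strain is H37Rv, whose intact MetH keeps recycling folate when B12 is present, so the standard assay is appropriate.

We will take each stock's median MIC, accept agreement within one twofold dilution, and bracket that value in the macrophage experiment, using colony counts to measure activity.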